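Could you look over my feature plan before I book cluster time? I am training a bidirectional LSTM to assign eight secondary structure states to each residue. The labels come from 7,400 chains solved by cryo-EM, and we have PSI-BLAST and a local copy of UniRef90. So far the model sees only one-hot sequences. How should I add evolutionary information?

Most people would start with three search rounds and pass the final profile through a sigmoid. I would give your LSTM the profiles from rounds 1 and 2 together. Further searching recruits distant relatives whose local structure can differ from the query's, which probably blurs the signal. Relying on round 3 can cost one or two points of accuracy, and later rounds tend to cost more.

1. Reserve test chains below 25% identity to every training and validation chain.
2. Search each full sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, naming the output with `-out_ascii_pssm`. Without the last-round flag, the saved profile is one round behind.
3. Allow thousands of hits, since the top few often repeat the same information. An inclusion E-value of 0.001 is a conventional place to start.
4. Confirm on a handful of chains that two profiles appear. Where a search converges early, use its first profile twice.
5. Join the two 20-column log-odds blocks and add these 40 features to your one-hot encoding. Avoid the percentage columns, which can cost a couple of points. Leave the scores raw, because a sigmoid makes strong scores look alike, although that penalty is small and less certain.
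6. On validation chains, compare the stack with each round alone, and raw scores with sigmoid scores. Train several seeds and bootstrap over chains before believing a small gap. If many chains have few hits, try appending round 3 on a subset.
7. Fix your choices and score the test set once. Validation data that you have consulted repeatedly can flatter a model by a few points.

Please make time for step 6. Results are mixed between labs, and what suits a convolutional network needs checking in a recurrent one.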